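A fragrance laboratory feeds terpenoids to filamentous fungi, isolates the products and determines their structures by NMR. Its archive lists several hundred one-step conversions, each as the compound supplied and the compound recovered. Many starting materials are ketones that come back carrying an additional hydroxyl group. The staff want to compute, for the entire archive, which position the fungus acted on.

The real reaction consumes molecular oxygen, but the archive omits it. A hydroxylated ketone therefore has two oxygens, while its recorded precursor has one.

Two mappings follow. Keeping the ketone oxygen in place changes only the hydroxylated carbon. Moving it to the hydroxyl also changes the bonding of the ketone group, giving the true site plus false ones.

Maximum common substructure (MCS) alignment favours the first mapping because it preserves the largest intact fragment. RXNMapper can choose the second, which probably accounts for its roughly threefold excess of partially correct labels. Learned mapping need not fail this way, as LocalMapper is on a par with MCS.

Hence, standardise charges and tautomers, align by MCS, confirm that the product contains the precursor, and label atoms gaining a neighbour, together with their symmetry equivalents. Other conversions need their own rules or manual assignment.

Both mappings overlap the truth, so validation must distinguish exact, partial and neighbour-only matches. This argument does not establish error frequencies, so hand-check n = 1.96²p(1−p)/e² random records, about 140 for accuracy p = 0.9 and margin e = 0.05.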